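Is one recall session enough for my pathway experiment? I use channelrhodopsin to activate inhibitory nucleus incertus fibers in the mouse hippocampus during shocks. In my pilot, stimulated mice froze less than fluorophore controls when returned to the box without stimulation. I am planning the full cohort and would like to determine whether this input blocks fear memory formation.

You need additional sessions. Those fibers inhibit hippocampal somatostatin cells, so activating them can act like direct silencing, leaving a memory that surfaces when you stimulate again.

Keep your unstimulated recall test, but precede it with two shock-free sessions about a day after conditioning. Use the training box for one and a distinctly new box for the other, with half the mice starting in each. Record a two-minute baseline, three minutes of your exact training stimulation, and two minutes of recovery. This pathway can evoke freezing in a new box, whereas limited evidence suggests that some cortical stimulation works only in the original one.

Compare stimulation-minus-baseline percent freezing with that of equally shocked and illuminated fluorophore controls. In 30-second bins, look for a rise within about a minute and a decline after offset. Exclude direct behavioral effects by stimulating before conditioning and testing opsin mice shocked without light.

A reversible increase that requires prior pairing, in either box, shows that a fear association formed, though it need not include the context. Not every lab gets the same outcome, so try both boxes yourself before writing "blocks formation."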